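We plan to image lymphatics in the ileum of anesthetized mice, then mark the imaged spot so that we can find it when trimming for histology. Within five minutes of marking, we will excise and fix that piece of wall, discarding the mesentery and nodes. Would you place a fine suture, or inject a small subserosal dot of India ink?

Best answer: Inflammation from the ink is the obvious objection, but five minutes is too short for an infiltrate to build up.

What made me pause was putting a pigment into tissue during a lymphatic experiment. When colour is used to reveal a route, a material that never leaves its deposit makes an open route look closed. In the mouse gut subserosa, India ink and graphite do just that, whereas Chinese calligraphy ink marks the draining node within seconds. Nobody has established why.

But your imaging comes before the ink, and your nodes go in the bin. The ink will very likely fail to drain, and that cannot change where you trim. All you need is a compact spot, which India ink gives without a thread through a very thin wall. Use the India ink.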